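How can a stronger stimulus give a weaker signal? In yeast, recycling of the endoplasmic reticulum is scored by the clipping of a fluorescent tag inside the vacuole. DTT provokes the recycling, but probably slows the clipping too, and so can seem less effective than it is.

Or take worms stained for superoxide on a plate that also holds the sulfide donor GYY4137. They hardly light up, apparently because the donor quenches the dye, though the chemistry is unknown. Each treatment seems to have tampered with the means of detection.

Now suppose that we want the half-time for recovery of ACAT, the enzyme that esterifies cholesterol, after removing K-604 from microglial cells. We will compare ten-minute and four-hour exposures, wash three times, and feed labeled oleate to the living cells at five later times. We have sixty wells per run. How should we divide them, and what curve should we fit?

Ask first what else must be present for a count to appear, because a drug that changes it will change your answer. The yeast assay needs proteases, the worms need working dye, and we need cholesterol beside the enzyme. Our ingredient, unlike theirs, increases. Even five minutes of inhibition stores up enough for esterification to overshoot vehicle after washout. Both exposures would seem to recover too fast, however many replicates we ran.

So spend the wells on lysates. Solubilize with CHAPS, put 10 µL into 100 µL of mixed micelles carrying excess cholesterol, 1.8 mM, and react with labeled oleoyl-CoA for ten minutes. You might expect that to erase the inhibition, but with K-604 it persists. Give each exposure its own run, with treated and vehicle triplicates before washout and at five times up to two hours. Then fit the return toward vehicle activity.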